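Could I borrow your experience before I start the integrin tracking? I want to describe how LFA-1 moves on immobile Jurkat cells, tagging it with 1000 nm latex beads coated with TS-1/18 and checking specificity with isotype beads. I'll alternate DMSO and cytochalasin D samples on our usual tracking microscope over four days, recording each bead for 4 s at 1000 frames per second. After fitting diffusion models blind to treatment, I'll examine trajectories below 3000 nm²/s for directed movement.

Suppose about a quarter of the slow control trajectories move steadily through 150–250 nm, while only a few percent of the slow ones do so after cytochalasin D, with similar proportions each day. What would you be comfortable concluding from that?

I'd be comfortable concluding that a subset of slow, bead-tagged LFA-1 undergoes directed movement that depends on intact actin. Covering 150–250 nm in four seconds means roughly 40–60 nm/s, a reasonable speed for something carried along by cortical actin.

With such small distances, I do wonder about stage drift. But drift wouldn't know which sample contained cytochalasin. You're alternating treatments on one microscope and getting the same contrast on four days, so drift large enough to explain a quarter of the controls would appear in the treated samples too. The few percent remaining after cytochalasin put a rough ceiling on its contribution.

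The same comparison helps with chance. At your cutoff, diffusion alone gives a typical displacement of about 220 nm in four seconds, so the evidence lies in the steady progress and its loss with the drug. Random walks seldom advance steadily, and both groups face the same cutoff and blind analysis.

I'd report the directed fraction and speeds for each day, along with how many trajectories were slow in each condition. Since a micron-sized antibody-coated bead can bind several integrins, I'd describe the moving objects as bead-bound LFA-1. About a quarter of the slow ones show directed transport that is largely abolished by cytochalasin D, consistent with coupling to the moving actin cytoskeleton.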